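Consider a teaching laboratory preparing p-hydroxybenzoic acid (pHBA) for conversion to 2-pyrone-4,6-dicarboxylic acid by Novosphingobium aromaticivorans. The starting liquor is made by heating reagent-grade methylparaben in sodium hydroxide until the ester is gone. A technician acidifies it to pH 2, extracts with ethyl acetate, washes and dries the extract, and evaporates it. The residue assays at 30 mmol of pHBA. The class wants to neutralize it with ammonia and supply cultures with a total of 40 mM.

Evaporating a strongly acidified extract causes trouble when the source contains a mixture of extractable acids. Alkaline wood liquor is such a source. Each accompanying acid consumes ammonia, so the feed can contain several ammonium ions per pHBA and inhibit the cells. That material calls for extraction near pH 5.5 followed by transfer into plain water.

Here, however, the liquor came from a single pure ester. Its hydrolysis yields only pHBA and methanol. The methanol leaves in the water or during evaporation, and the mineral salts remain in the aqueous layers. There are no accompanying organic acids to neutralize, so the ordinary workup is correct.

Suspend the residue in water and neutralize it with ammonium hydroxide, expecting to use about 30 mmol. This provides enough substrate for 750 mL of culture at 40 mM and contributes about 40 mM ammonium. That leaves room for pH control below the approximate 100 mM level at which conversion starts to decline. Provide glucose as usual, and add the substrate in portions that keep its concentration in the vessel below 20 mM.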